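Brighter wells, but no extra cells: I've been reading how anti-androgens mislead the resazurin viability assay in hormone-starved prostate cancer monolayers. Each cell seems to process more dye, possibly through cytoplasmic enzymes, and this passes for growth.

Peroxide misleads the other way. High doses darken a luciferase sensor of DNA damage signalling, perhaps by oxidation, although the polymer it detects is still there. Both treatments reach into the reactions that produce the reading.

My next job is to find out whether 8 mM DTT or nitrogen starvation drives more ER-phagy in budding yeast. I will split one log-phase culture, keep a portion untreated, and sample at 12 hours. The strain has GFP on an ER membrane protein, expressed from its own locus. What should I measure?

My habit would be a free GFP blot, but that reading also comes from a reaction inside treated cells. Vacuolar proteolysis is my equivalent of dye conversion or light emission, and this DTT dose is known to block it. As with peroxide, I would read low, and might declare starvation the winner wrongly.

I need to see delivery whether or not the reporter gets cut. Autophagosome counts won't serve, because DTT-induced ER whorls enter this yeast's vacuole directly. Uncut GFP still fluoresces, so I'll image it with a vacuole lumen marker and rank by the background-corrected vacuolar share of cell fluorescence, minus the untreated share. That estimate is unvalidated and sensitive to pH, so I'll check vacuolar contents by electron microscopy too.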